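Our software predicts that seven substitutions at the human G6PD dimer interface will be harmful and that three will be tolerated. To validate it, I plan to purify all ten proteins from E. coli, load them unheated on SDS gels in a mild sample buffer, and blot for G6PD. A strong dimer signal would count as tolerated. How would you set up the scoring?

Your rule could label inactive mutants as tolerated. In this kind of gel, wild type travels mainly as monomer, and some severe variants remain as a slowly migrating dimer.

Experience differs across labs, so first blot and assay wild type beside a known severe variant, with at least three repeats. Quantify the monomer and each dimer band separately. If that variant dependably shifts from monomer to the slowest band, treat such shifts as suspected damage. If not, examine assembly by size exclusion. Whatever a lane looks like, score a substitution as tolerated only when activity and thermostability are preserved.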